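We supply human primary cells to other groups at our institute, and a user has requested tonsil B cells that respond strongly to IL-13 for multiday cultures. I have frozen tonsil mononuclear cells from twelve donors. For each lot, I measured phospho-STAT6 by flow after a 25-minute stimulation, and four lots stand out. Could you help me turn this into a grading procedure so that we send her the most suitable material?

Grade the lots on how much CD23 they induce by the following day. Your user needs a sustained response, and phosphorylation does not guarantee one. Human donors differ in their expression of IL-13Rα1-LOR1a, a receptor lacking part of its cytoplasmic tail. It can trigger pSTAT6, but it drives many target genes weakly and opposes the intact receptor. Any of your four favorites could therefore disappoint her, and surface staining would not tell the receptors apart.

1. Thaw all twelve lots, enrich B cells by negative selection and record their viability.
2. On a few lots, compare doses around 20 ng/mL and harvests at 24 and 48 hours. Choose conditions that give clear induction without making nearly all cells positive.
3. Culture every lot with and without IL-13 under those conditions. Always include the untreated culture, because CD23 at isolation varies and then declines.
4. Fix separate treated and untreated aliquots at 30 minutes for pSTAT6.
5. At harvest, stain for viability, CD19 and CD23, and save cells for RNA.
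6. Calculate the grade as percent CD23-positive live B cells with IL-13 minus the same percentage without it.
7. Plot grades against pSTAT6. A lot with good phosphorylation and a low grade may have a downstream defect. A lot that fails both may just have thawed badly.
8. Repeat the best and worst lots from new vials, and send those that remain high. To investigate discordant lots, measure both receptor transcripts in the saved RNA by isoform-specific RT-qPCR.

The donor evidence is limited, and you should not assume that the mismatch is equally large in tonsil. Tonsils also differ in their mix of B-cell subsets, so check whether composition tracks your grades. Describe the result on the release sheet as CD23 induction, since it is not an established predictor of IgE secretion.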